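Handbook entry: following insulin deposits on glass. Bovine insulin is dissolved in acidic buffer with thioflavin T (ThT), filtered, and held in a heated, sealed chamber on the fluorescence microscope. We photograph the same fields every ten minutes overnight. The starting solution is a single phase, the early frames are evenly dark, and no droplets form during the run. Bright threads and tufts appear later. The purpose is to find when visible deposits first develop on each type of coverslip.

Most people would score the first frame in which a bright object appears, and that is the right approach here.

Such scoring misleads in condensates, which can glow with ThT when fresh and look unchanged while amyloid forms. Those samples need a bulk fluorescence half-time, supported by electron microscopy. This solution has no droplets and starts dark, so new deposits stand out.

1. Fix the illumination, exposure and gain, so that frames can be compared.
2. Set one threshold above the background of the early frames, so that every coverslip is judged alike.
3. Record when an object first exceeds it and persists for three frames, because passing debris can brighten a single image.
4. Image dye and buffer on each type of coverslip, because coatings and dust can fluoresce.
5. Report the median and range across independent chambers, because nucleation varies between runs. List any chambers that stay dark.

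Label the result as time to first visible deposit, since smaller aggregates may be present earlier.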